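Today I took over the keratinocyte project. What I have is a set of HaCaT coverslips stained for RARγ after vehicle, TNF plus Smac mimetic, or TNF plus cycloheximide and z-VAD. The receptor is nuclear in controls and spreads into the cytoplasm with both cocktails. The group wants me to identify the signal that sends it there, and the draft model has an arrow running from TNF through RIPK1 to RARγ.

That arrow assumes both cocktails do the same thing. Yet TNF plus Smac mimetic can release RARγ while leaving RARα nuclear, whereas the cycloheximide and z-VAD mixture can release both. The evidence is mostly representative images from differing cell types, so I need to check it in ours.

I will stain both receptors under all three conditions, using one protocol and several times before rupture. RARα suits the job because it is a nuclear relative of similar size. A histone could stay put even in a leaky nucleus. My readout will be integrated cytoplasmic intensity over cytoplasmic plus nuclear intensity, after background subtraction. I will weigh shifts against the scatter among control replicates and back them up with fractionation.

Any cocktail that moves both receptors drops out as evidence for RARγ-specific control. For one that moves only RARγ, I will try each ingredient alone, then inhibitors and knockdowns. If Smac mimetic suffices, cIAP inhibition becomes my leading candidate. Whether released RARγ helps kill the cells needs separate depletion and rescue experiments, since even nonspecifically released protein can act.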